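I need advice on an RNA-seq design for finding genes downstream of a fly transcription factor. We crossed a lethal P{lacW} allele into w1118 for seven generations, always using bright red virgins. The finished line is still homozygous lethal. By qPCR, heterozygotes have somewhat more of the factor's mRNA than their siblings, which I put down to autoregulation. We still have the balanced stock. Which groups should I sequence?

Confirm that the allele is present before making libraries. Your stock may have held two insertions that recombined apart, and if yours gives paler eyes, choosing bright red could have removed it. The other insertion can also be lethal, and its line can show raised target mRNA. You would then be sequencing the effects of an unrelated mutation.

Run a junction PCR, pairing a P-element primer with one in the flanking gene. Include transposon-internal and genomic reactions, and test your line, the balanced stock and w1118. An internal band without the junction band means you must restart from the balanced stock.

When rebuilding, compare same-age females every generation, breed each shade separately, and genotype the mothers after they lay. Carry junction-positive lines on until they give one pigmented shade, then retest. Too little is known to assume that pale is always right.

Sequence verified heterozygotes, their white-eyed siblings and, if recovered, the second-insertion line. Check the transcript first with about six biological replicates, since a true reduction may be only a quarter.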